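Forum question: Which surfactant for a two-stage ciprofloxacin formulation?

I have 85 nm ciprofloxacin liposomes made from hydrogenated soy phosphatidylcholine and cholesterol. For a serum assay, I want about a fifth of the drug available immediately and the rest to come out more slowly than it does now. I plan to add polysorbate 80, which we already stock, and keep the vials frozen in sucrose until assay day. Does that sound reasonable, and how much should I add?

Best answer: Use 0.1% polysorbate 20 instead. In bench experience, polysorbate 80 leaves agglomerated lipid after freezing even with sucrose present, whereas polysorbate 20 thaws clear.

The freezing itself will give you the slow stage, because one freeze-thaw roughly halves early release of the encapsulated drug. The surfactant mainly supplies the immediately free portion, about a fifth at this dose.

Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose at pH 6.0, giving about 4:1 sucrose to lipid by weight. Mix in the polysorbate 20, wait thirty minutes, and freeze 1 mL aliquots in liquid nitrogen. Keep an unfrozen control and one frozen without surfactant. Thaw at room temperature, vortex, and only then measure free drug, since most of it appears after freeze-thaw.

In 50% serum at 37°C, take the percentage free at zero and thirty minutes, R0 and R30. Report R0 as the burst and 100 × (R30 − R0)/(100 − R0) as the rate, because R30 alone makes a burst look like faster release. Thaw on assay day and use the vials promptly.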